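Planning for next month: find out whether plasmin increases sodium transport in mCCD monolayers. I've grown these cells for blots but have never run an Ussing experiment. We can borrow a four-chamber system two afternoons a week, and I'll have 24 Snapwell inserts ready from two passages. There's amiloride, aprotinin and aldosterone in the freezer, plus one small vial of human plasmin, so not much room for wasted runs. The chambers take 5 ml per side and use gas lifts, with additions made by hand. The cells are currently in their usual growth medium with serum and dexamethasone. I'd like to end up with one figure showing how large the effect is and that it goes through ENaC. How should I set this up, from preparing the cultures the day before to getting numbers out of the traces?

I'd compare the change in amiloride-sensitive short-circuit current after apical plasmin or vehicle. Run four conditions together: vehicle, plasmin, amiloride followed by plasmin, and plasmin preincubated with aprotinin. These test size, ENaC dependence and the need for proteolysis. Use four inserts for practice and a pilot, leaving five runs across both passages.

Check your plasmin supply first. At a starting concentration of 10 µg/ml, each chamber needs 50 µg, or about 0.85 mg overall with the pilot. Freeze single-use aliquots. If that is too much, treat inserts with 200 µl apically for 30 minutes before mounting, and compare amiloride-sensitive currents between groups.

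Use tight monolayers, ideally around 1,000 Ω·cm² or more. The day before, remove serum, which inhibits plasmin, and dexamethasone. Skip aldosterone unless pilot currents are tiny, in which case try 3 nM overnight.

Fill both sides with bicarbonate Ringer at 37 °C, gassed with 95% oxygen and 5% CO₂. Bubble gently, since protein foams. Zero the electrodes and compensate for fluid resistance with a blank insert. Mount the cells, clamp to 0 mV and pulse by 2 mV every 30 seconds to follow resistance. Allow 20 to 30 minutes to settle, add treatments and record for another 20 to 30. Finish with 10 µM apical amiloride. The blocker chamber gets its amiloride five minutes before plasmin.

Endogenous proteases may already have activated most of the ENaC, so test 20 µg/ml trypsin after plasmin in the pilot. If neither works, pretreat cultures overnight with 30 µg/ml apical aprotinin and wash thoroughly, because it also inhibits plasmin.

Average the last minute of baseline, treatment and amiloride, and divide by insert area, usually 1.12 cm². Subtract the current in amiloride from the other two, then compare the change with vehicle. Plot representative traces beside each insert's change, marking the passages. A rise that amiloride both prevents and reverses, without resistance collapsing, supports ENaC.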